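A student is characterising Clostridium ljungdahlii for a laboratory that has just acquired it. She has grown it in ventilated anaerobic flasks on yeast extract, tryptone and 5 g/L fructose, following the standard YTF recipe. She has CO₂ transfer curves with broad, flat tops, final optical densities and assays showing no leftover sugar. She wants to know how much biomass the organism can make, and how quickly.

Start from what generates the signal. Multiplying cells release CO₂ ever faster. Once iron runs out, existing cells continue fermenting but add little biomass, so the curve flattens while sugar still disappears. Endpoints then describe the medium, although the accompanying acidification makes pH look responsible.

Let S be the medium's own iron and F the addition, both in µM. If each µmol supports growth releasing b mmol CO₂, cumulative CO₂ at plateau onset, in mmol/L, is

Q = b(S + F) = a + bF.

She should therefore add 0, 5, 10 and 20 µM iron(II) to flasks from one preculture and fit Q against F, excluding plateau-free curves, which give only lower bounds. Then S = a/b, and reaching the expected total CO₂, T, requires F = (T − a)/b.

Two CO₂ per fructose makes T about 56 mmol/L. Taking b near 2 and S near 5 gives roughly 20 µM, though these provisional constants need checking for each lot. Once the plateau disappears, she should remeasure, expecting about half the batch time and two thirds more biomass.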